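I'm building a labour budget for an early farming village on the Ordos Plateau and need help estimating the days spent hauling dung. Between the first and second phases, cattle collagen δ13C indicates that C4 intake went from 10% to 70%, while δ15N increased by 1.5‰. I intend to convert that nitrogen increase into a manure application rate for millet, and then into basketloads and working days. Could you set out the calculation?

Establish first whether there is any extra hauling to budget for. Your region's wild C4 herbs can naturally top C3 herbs by around 2.3‰ in δ15N. Scale that by the diet change and remove it: 1.5 − 2.3 × 0.60 leaves about 0.1‰, too little to convert into basketloads. Rerun this across the species range of 1–5‰, and at zero and below, including your sampling errors. Published offsets disagree, so verify yours with unmanured local vegetation. Unless the remainder is clearly positive, your budget needs a scenario with no added manuring.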